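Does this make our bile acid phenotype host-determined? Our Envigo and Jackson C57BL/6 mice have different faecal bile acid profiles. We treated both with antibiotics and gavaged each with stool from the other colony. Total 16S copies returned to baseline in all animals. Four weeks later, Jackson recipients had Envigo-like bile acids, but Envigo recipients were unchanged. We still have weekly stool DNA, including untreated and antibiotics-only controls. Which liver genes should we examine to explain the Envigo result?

First establish whether the Envigo mice ever acquired Jackson bacteria. Envigo communities can establish in Jackson mice while the reverse gavage fails despite antibiotics. Native bacteria then regrow, which could explain both your normal copy numbers and your unchanged bile acids.

Sequence the stored DNA. For each direction, use untreated mice to score every variant:

Score = log2(donor abundance / recipient abundance) + log2(donor prevalence / recipient prevalence).

Among variants with an adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and scores below −4 mark native ones. Successful recipients should approach the donors' count of donor markers and keep few native markers. Follow all four weeks, compare with antibiotics-only mice, and check unweighted UniFrac distances to both untreated colonies.

If replacement held, host explanations become worth pursuing. If it failed, this arm cannot separate host from microbial effects, and you need a successful pilot in that direction before repeating it. Co-housing cuts Taconic-to-Jackson transfer from about a week to about a day, but whether it overcomes this kind of failure is untested.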